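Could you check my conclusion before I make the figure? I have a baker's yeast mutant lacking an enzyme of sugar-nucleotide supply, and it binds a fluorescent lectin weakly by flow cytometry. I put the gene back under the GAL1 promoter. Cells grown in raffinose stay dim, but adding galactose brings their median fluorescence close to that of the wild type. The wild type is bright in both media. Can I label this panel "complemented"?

That label could credit the gene with something galactose did. An inducing sugar may repair the surface itself, even without a known bypass, and your always-bright wild type cannot reveal this.

Stain wild type, empty-vector mutant and complemented mutant together, each grown with and without galactose. Read the empty-vector mutant in galactose first. If it stays dim, credit the gene. If it brightens partly, credit only the complemented strain's additional fluorescence. If both brighten equally, repeat with the native promoter. Whether galactose rescues your mutant is unknown until you run this.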